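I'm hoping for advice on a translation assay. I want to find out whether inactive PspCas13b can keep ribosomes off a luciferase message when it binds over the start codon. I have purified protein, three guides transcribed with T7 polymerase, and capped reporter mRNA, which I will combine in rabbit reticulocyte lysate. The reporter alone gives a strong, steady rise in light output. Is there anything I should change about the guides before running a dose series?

A drop in translation depends on guide, protein and message meeting in the same compartment. In transfected mammalian cells that often goes wrong, because U6-expressed guides are largely retained in the nucleus while translation takes place outside it. Those experiments benefit from a U1 cassette that produces capped guides for export.

You are mixing finished components in a lysate, with no nuclear envelope between them. Your T7 guides can be used as they are.

First check that they are intact on a denaturing gel and, if you have active enzyme, that they direct cleavage. Preincubate inactive protein with each guide, add the reporter mRNA, and then start translation by adding lysate. Titrate the complex while holding mRNA and buffer constant. At every dose, include a non-targeting complex, and run guide-only controls to detect simple antisense inhibition.

Read the signal while it is still rising linearly, and divide it by the matching non-targeting value. Confirm that the message remains intact. A specific, dose-dependent fall can then be read as a block to translation.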